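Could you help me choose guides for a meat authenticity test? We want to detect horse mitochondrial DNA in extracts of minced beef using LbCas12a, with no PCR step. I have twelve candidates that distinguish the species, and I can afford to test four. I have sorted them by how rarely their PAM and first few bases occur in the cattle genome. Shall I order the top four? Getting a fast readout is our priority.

Please sort them again before ordering. Those cattle sites act as decoys, but guides with equally many can be slowed by severalfold different amounts. Picking the rarest can also favor GC-rich seeds, which may linger longer at each decoy.

For every candidate, read the first eight spacer bases next to the PAM on the guide strand, and tally purines, G plus C, and uracils. Put those with about five or more purines first, then favor low GC. You want adenine-rich seeds, since pyrimidine-rich ones, above all those full of uracil, tend to be delayed most. Use your counts to flag matches in abundant cattle repeats.

Run your best four in triplicate on horse target, with and without beef DNA at your working concentration. Subtract no-target controls and measure the time to half-plateau. Dividing the half-time with beef DNA by the half-time without it measures robustness, but choose the shortest half-time with beef DNA.

These preferences come from AsCas12a with nanomolar target, so check them with your enzyme at realistic horse DNA levels.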